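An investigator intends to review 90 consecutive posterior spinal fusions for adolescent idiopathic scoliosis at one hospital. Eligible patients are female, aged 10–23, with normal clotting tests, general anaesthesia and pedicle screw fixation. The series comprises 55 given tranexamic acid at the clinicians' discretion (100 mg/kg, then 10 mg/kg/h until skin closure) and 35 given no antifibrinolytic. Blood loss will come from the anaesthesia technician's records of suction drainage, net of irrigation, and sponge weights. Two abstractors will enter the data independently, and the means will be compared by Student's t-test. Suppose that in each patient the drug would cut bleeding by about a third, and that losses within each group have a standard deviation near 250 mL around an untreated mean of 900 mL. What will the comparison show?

Taking a third off 900 mL gives us 600 mL, a gap of 300 mL. The standard error is 250 times the square root of (1/55 + 1/35), or about 54 mL, so we expect t near 5.5 on 88 degrees of freedom.

Since clinicians chose who received the drug, we should ask whether the groups differ in curve severity, levels fused, grafting or operating time. To lose significance, the treated patients would need to be predisposed to bleed roughly 190 mL more, about three quarters of a standard deviation. That is a large imbalance in a series restricted to one diagnosis, sex, hospital and fixation method. Clinicians would most plausibly treat the bigger cases, which would shrink the apparent benefit somewhat. Easier cases in the treated group could inflate it, but we have no sign of that, and the drug's effect here is real by assumption.

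We should therefore see clearly lower blood loss with tranexamic acid, about 600 versus 900 mL, with a 95% confidence interval for the difference of roughly 190 to 410 mL and p likely below 0.001. Adjusting for levels fused and curve size would refine the estimate, but is unlikely to overturn it.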